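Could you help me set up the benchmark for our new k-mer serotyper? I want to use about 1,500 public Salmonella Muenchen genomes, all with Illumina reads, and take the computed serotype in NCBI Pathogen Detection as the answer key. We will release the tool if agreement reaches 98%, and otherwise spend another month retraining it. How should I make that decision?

Rebuild the answer key first, because SeqSero2 itself would probably fail your threshold. It produced those stored names, but a local run on the assemblies reproduces only about 95% of them and calls most of the others Valdosta. This discrepancy explains most of bettercallsal's conflicts with stored Muenchen labels, and it could dominate your error count too.

Type both reads and assemblies with a fixed SeqSero2 version, and accept Muenchen where both return it. Pull out suspected mixtures, using multiple bettercallsal calls and SISTR quality warnings as flags. Check the antigen genes wherever the two inputs conflict.

If both inputs say Valdosta, make a fliC tree and cluster the core genome MLST profiles and pangenome alongside references for each serovar. Changing the key when everything concurs is a reasonable, though unproven, rule. Leave names backed only by genome similarity unresolved.

Describe your score as agreement, since accuracy against antisera is a separate question. Apply the 98% threshold to the rebuilt key, and retrain only if the tool falls short there.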